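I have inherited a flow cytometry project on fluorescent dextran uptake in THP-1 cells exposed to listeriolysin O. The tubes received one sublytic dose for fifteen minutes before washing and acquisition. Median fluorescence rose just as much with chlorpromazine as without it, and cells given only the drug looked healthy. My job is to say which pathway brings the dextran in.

I need to know whether the doubly treated cells stayed intact. Agents tolerated singly can cause injury together, and the resulting dextran entry could hide a block. That is only a possibility here, so I'll test it.

I'll run vehicle, drug, toxin and combination tubes down a toxin dilution series, measuring the propidium iodide-positive fraction during uptake, before any live-cell gating. I'll interpret only doses that still stimulate uptake, with under about 5% positive cells and no damage added by the drug. If none exists, I'll switch inhibitors.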